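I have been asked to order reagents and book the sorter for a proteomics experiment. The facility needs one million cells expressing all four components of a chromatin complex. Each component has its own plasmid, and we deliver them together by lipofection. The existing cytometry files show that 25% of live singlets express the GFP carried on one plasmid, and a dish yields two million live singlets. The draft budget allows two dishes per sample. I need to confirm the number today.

Cells that receive a plasmid mixture often express only part of it, even when they contain thousands of copies. With four lipofected plasmids, I should expect only about a third of expressing cells to be complete. Two dishes would supply a million green cells, but the proteome would come from a blend of complete and partial expressers.

For today's estimate, I use complete fraction = marker fraction × c / [c + q(1−c)]. Here c is the complete share of expressing cells, and q is the share of partial cells showing GFP, between 1/4 and 3/4 if the plasmids behave alike. With c at a third, 10 to 17% of cells are complete. That means three to five dishes before sorting losses.

More dishes will not help unless I can pick out the right cells, so the gate must change too.

1. I will give each plasmid a distinguishable reporter, combining genes onto fewer plasmids if channels are scarce.
2. I will transfect each plasmid alone for compensation.
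3. I will set each threshold with a control containing all the plasmids except that one.
4. I will collect live singlets above all four thresholds, recording any-positive and all-positive fractions separately.
5. I will first pilot fixed total DNA against a full dose of each, comparing all-positive yield, geometric mean intensity and toxicity. I expect extra DNA mainly to harm the cells.
6. I will reanalyze the sorted cells for purity and compare complex formation in all-positive, partial and negative populations. Plasmid qPCR would only show that DNA is present.

The final dish count is one million divided by the product of live singlets per dish, all-positive fraction and sort recovery.

I will budget five dishes plus a margin for losses, and label this provisional. The one-third figure rests on a single cell line and lipid. Better transfection could raise it, and dim reporters could hide complete cells, so the pilot decides.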